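A microbiologist would naturally assume that any bacterium escaping its need for a cell-wall supplement will make a colony on standard agar. From my reading, protective medium reveals more, probably because fragile escapees otherwise burst. The wider point is that a count omits whatever can't complete the steps needed to be counted.

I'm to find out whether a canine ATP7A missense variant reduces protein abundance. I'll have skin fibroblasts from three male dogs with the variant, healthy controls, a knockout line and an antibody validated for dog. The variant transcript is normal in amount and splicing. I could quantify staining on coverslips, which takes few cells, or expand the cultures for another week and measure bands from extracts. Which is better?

The quicker route puts a step between having the protein and seeing it, and anything that stumbles there gets recorded as missing. An escapee has to build a colony, while human ATP7A, at native levels, has to accumulate in the trans-Golgi network. If dog cells behave similarly, which I suspect but don't know, a dispersed variant would look depleted and I'd wrongly blame degradation.

The bacterial fix doesn't carry over exactly. I can't count on gentler conditions restoring the signal, since some variants remain invisible even after copper chelation.

I'll take the extra week and run a Western blot, loading variant, healthy and knockout extracts equally. Given normal RNA, any blank coverslip should suggest failed Golgi localisation first. A normal band would support that, and I'll claim reduced abundance only if the band itself is reduced.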